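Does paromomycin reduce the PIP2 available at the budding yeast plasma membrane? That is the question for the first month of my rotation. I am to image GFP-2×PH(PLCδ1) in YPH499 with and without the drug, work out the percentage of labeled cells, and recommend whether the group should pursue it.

Its relative neomycin lowers labeling in partly PIP2-depleted yeast but leaves normal cells labeled, for reasons still unsettled. An ordinary negative therefore can't dismiss paromomycin.

I need two reporter strains, with inducible myristoylated p110α either active, to deplete PIP2, or kinase-dead. After growth in raffinose, both will spend five hours in 2% galactose containing paromomycin, vehicle or neomycin at 5 mg/mL. I'll count living cells and compare treatments with vehicle within strains.

Should only depleted cells respond, I'll recommend continuing, and reserve the word "sequestration" until binding and lipid measurements support it.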